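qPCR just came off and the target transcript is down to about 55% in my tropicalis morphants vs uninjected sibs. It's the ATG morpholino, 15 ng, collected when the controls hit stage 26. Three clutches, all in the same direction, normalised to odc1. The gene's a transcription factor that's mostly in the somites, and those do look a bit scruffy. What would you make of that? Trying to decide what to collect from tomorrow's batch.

My best bet is that the drop reflects reduced or delayed somite tissue. Blocking translation doesn't normally degrade the transcript, so 55% tells you little about knockdown. The factor might also maintain its own expression, but 15 ng is high enough in tropicalis that I'd exclude delay and toxicity first.

Map the binding site onto the genome today. An ATG morpholino spanning an exon junction can sometimes cause intron retention, and one within an internal exon can cause skipping. Either could lower your signal through transcript decay or a lost amplicon. If yours sits in either position, run RT-PCR from the flanking exons on your existing morphant and sibling RNA, with DNase and no-RT controls. Sequence any new band, even a faint one.

Tomorrow, collect morphants at 5, 10 and 15 ng, alongside uninjected and 15 ng control morpholino siblings. Take one set when controls reach stage 26 and, if the morphants lag, another when they get there, judged by head features. Freeze pools of five to ten for your target, myod1, actc1, odc1 and a second reference such as eef1a1.

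If stage matching removes the drop, it was delay. If the muscle markers fall in proportion, suspect less somite tissue, whether from knockdown or toxicity. A target that falls earlier or further suggests autoregulation or mis-splicing, so take a set around stage 15 too. If you have an antibody, freeze extras for a western.

I'd also inject one cell at the two-cell stage with half the dose plus tracer, and fix in MEMFA for in situs and 12/101 staining against the uninjected side. If the somite defect holds up, follow with mRNA rescue or a second morpholino.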